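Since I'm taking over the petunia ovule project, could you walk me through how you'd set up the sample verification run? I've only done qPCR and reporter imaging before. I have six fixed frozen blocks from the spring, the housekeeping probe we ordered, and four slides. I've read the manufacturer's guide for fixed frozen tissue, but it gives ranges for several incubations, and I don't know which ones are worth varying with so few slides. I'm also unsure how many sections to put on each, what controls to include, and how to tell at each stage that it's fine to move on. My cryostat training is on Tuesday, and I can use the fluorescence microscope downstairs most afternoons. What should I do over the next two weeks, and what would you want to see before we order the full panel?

I'd vary only clearing time, using two slides first and saving two for a fix and a repeat. You're checking that the RNA is intact, sections stay attached, and spots stand out.

- Before Tuesday, check your reagents and confirm that the microscope has a 60x or similar oil objective and filters for your probe.
- At training, practice 10 µm sections on spare tissue and ordinary slides. Move on when DAPI shows intact ovules.
- Later that week, extract RNA from shavings of your best two or three blocks. Aim for DV200 (the fraction above 200 nucleotides) over 60%.
- Next, mount three or four sections per slide within the imaging area, with the same two blocks on both. Clear one slide for a day and the other for three, using the guide's defaults or midpoints elsewhere.
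- In week two, image both at identical settings, then repeat the better condition.

Photograph sections between steps to catch losses. Continue when they lie flat after washes, the gel has set, and the clearing time is up. Ovules may never look transparent, since clearing leaves cell walls behind, so go by low autofluorescence and crisp DAPI staining. Check autofluorescence at matched settings before and after the initial bleach (3 to 8 hours in 70% ethanol), and again before staining on imaging day. For a background control, image the probe channel before adding the fluorescent stain. If sections lift, dry them longer, and if they glow, bleach another three hours.

Order the panel once two slides show attached ovules, sharp nuclei and plentiful distinct spots inside the ovules that are absent from the background images.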